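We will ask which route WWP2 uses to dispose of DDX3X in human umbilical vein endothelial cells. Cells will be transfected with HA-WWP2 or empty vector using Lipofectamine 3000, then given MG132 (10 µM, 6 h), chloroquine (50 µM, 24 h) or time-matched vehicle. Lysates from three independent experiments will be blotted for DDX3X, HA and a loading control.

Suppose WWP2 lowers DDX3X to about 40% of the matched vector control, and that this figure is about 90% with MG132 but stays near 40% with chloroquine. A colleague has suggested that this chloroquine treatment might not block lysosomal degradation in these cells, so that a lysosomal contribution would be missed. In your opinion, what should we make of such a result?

The DDX3X band reflects what was made, less what was degraded or left behind during extraction. WWP2 removes about 60 percentage points of that signal, which could have gone to proteasomes, to lysosomes or into a discarded pellet, or might never have been synthesised.

The colleague's concern is that lysosomes keep working despite chloroquine. However, chloroquine is a weak base that accumulates in acidic compartments without needing a cell-specific receptor, and 50 µM for 24 hours is a substantial exposure for endothelial cells. Incomplete inhibition is possible, but even a partial block of a dominant route should give some recovery. Hiding such a route would require almost complete drug failure, together with another explanation for MG132 closing about 50 of the 60 points. MG132 can inhibit some cathepsins, but it is unlikely to shut down lysosomal disposal in six hours where a day of chloroquine does nothing. LC3-II accumulation in the same lysates would confirm that chloroquine acted.

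At lysis, protein can also be left behind. MG132 can drive DDX3X into stress granules or less soluble material, and ubiquitinated forms run above the main band. These losses would generally hide recovery. To mimic it in the final ratio, they would have to deplete the vector sample preferentially, roughly halving its band while sparing the WWP2 sample. That would be obvious on the planned blots, as would any loss of HA-WWP2 during treatment.

The result would therefore support WWP2 lowering DDX3X mainly through proteasomal degradation, with no detectable lysosomal contribution under these conditions. The remaining 10 points need no second route, since a six-hour block allows only limited time to replenish the protein. A minor lysosomal share is not excluded, but ineffective chloroquine is an unlikely explanation and does not change the conclusion.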